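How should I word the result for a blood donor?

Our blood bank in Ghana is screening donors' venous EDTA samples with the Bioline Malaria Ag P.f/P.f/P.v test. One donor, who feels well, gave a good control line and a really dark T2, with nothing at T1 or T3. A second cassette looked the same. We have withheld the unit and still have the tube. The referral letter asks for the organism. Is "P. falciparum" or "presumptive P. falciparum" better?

Use neither, and write "malaria positive, species unresolved". Although T2 is sold as a falciparum pLDH line, a lone T2 seems to be what P. malariae and P. ovale usually produce on this cassette, probably because the species share pLDH epitopes. Both circulate in Ghana. Even a presumptive name tends to stay in the notes, and a donor with ovale could then miss relapse prevention.

The dark band does not settle it, since a modest malariae infection can stain T2 more strongly than a heavy falciparum infection. Your second cassette would simply repeat any cross-reaction.

Refer the donor now for treatment under national guidelines, with cover for possible falciparum. Make a dried blood spot from the tube and request PCR for falciparum, malariae, ovale and vivax, or have an expert read fresh films. Amend the letter when the species is known, and call the donor back if it is ovale.

Findings differ between labs, the ovale evidence is especially thin, and cross-reaction may be less common in low-density carriers. Keep a log of bands against confirmed species to learn what happens among your donors.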